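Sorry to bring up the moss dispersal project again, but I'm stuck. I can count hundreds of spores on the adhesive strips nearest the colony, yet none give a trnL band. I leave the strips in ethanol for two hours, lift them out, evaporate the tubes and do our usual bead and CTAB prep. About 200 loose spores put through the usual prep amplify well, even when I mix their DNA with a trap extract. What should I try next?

Try putting the strip itself through the bead and CTAB prep, since soaking and drying down can leave you with nothing to amplify. Most likely the spores are still in the adhesive when you lift it out, since ethanol is a poor solvent for many trap glues. Your controls show that the prep and primers work on that many loose spores, and make inhibition unlikely. The quickest check is to count a marked patch before and after your usual soak.

For direct extraction, cut a well loaded area of an unsoaked strip into pieces a few millimetres across and drop them individually into CTAB so they don't stick together. Leave room for the beads to move, beat as usual, and incubate at 65 °C for 30 to 60 minutes. Check that the glue stays on its backing, as adhesive that sheds into clumps can spoil purification. Leave the plastic behind before adding chloroform. Look at a piece and a drop of lysate for broken spores, because glue can cushion them. If they're intact, grind the pieces frozen in liquid nitrogen before adding buffer.

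If the soak does remove them, they may be drying onto the tube wall in a film of glue. Direct extraction avoids that too, or you can spin the wash at about 12,000 g for five minutes instead of evaporating it, remove the ethanol and bead beat in that same tube. Either way, add 10 to 20 µg of glycogen at precipitation, as so little DNA is easily lost.

Recovery will depend on your glue and spores, so before using more real samples, put about 200 fresh spores on each of several clean strips and compare soaking with direct extraction, including loose spores and a blank strip. If spiked strips work but field strips don't, suspect DNA damage from sun and wetting. Collect sooner, store strips dry and frozen, and try a shorter amplicon with primers that match your moss.

If the glue defeats direct extraction too, test whether hexane or limonene dissolves it on a spiked strip in the hood, then pellet the freed spores, rinse with ethanol and check that their extract amplifies. For future trapping, try a PCR sealing film that withstands beating. A water soluble coating also makes recovery easier, provided the traps are sheltered from rain.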